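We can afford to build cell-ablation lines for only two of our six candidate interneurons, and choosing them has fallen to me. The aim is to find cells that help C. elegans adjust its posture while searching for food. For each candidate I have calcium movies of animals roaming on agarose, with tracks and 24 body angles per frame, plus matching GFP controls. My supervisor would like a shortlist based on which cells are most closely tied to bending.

The shortlist depends on how I score bending. Ranking by summed absolute angles could discard the very cell we want. Regular undulation tends to weaken when turning strengthens, so a neuron that accompanies a switch between them might score near zero. Scores based on bend direction or phase won't reliably rescue it. I need two scores per cell.

1. I'll pool wild-type angle vectors θ, covering runs and turns, and find their principal components, the eigenworms. This one basis will serve all six candidates and the eventual ablation lines, keeping amplitudes comparable.
2. The essential move is to reconstruct undulation from the first two, u = (θ·e₁)e₁ + (θ·e₂)e₂, and assign the full residual, r = θ − u, to turning.
3. Each frame then gets U = Σ|uᵢ| and T = Σ|rᵢ|. I'll calculate Σ|θᵢ| on its own, since it generally differs from U + T.
4. Before trusting these, I'll check that four eigenworms explain roughly 85% of the variance or more, that u forms travelling waves whose frequency follows speed, and that T increases with path curvature. Frames with large T need viewing, because tracking mistakes land there too.
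5. I'll set reversals and pauses aside for separate analysis, as they can bring large calcium signals of their own.
6. Within forward runs, I'll average all three measures around calcium peaks, starting with windows of one to two seconds and adjusting for each cell's transients. A weak overall correlation won't exclude anyone.
7. I'll rank cells by changes in U or T that recur across animals, exceed those from time-shifted traces and are missing in the GFP controls.

If U and T move oppositely, that counts as one finding, since they are already inversely related. It also leaves open whether the cell commands the movement or senses it. The neural evidence for this masking rests on a single neuron, so I'll plot the total beside both modes to see whether it happens in ours.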